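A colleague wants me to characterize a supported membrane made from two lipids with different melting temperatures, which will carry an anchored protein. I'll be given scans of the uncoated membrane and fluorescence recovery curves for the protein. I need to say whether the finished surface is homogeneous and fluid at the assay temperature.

Above all, I must examine it with protein attached, at assay temperature. I'll compare diffusion coefficient and mobile fraction against a fluid bilayer with matching support, anchors and loading, then run AFM before and after coupling.

My reason is neutravidin on 70:30 DMPC/DPPC at 37°C, which recovers fully but diffuses more slowly than on fully fluid lipid. On thin evidence, coupling also brings unidentified nanoscale features. Our lipids may differ, hence the check.

I'll report deficits beyond replicate scatter and reserve "homogeneous" for a uniform coated scan.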